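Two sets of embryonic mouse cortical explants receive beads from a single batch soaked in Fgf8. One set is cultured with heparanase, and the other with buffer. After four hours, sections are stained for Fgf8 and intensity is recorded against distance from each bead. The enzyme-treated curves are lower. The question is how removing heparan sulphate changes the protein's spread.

Most people would attribute the lower curves directly to the tissue. But, assuming linear transport, intensity is I(d,t) = ∫ S(τ)G(d,t−τ) dτ, summing past bead output S weighted by the tissue's response G at distance d. Treatment can change both, so lower I need not mean altered G. Dividing by final bead signal cannot undo that history.

Therefore, fix at one, two and four hours, measure unsaturated, background-subtracted signal just inside each bead's edge, and compare gradients only while those signals match. A depleted endpoint alone leaves source and tissue inseparable.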